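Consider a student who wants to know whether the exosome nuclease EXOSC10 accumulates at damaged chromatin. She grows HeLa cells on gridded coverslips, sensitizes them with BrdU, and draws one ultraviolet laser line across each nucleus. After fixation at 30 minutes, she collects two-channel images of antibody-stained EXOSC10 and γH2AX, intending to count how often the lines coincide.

Such images record both where a protein normally resides and where it is recruited. EXOSC10 is so concentrated in nucleoli that genuine laser lines are easily overlooked, and the count tends to run low. The student should repeat the experiment, adding 40 nM actinomycin D one hour before irradiation. This preferentially inhibits RNA polymerase I and releases EXOSC10 into the nucleoplasm, making the lines prominent. Unirradiated coverslips should confirm that shift. A much larger dose defeats the purpose, because it also inhibits polymerase II, whose activity recruitment appears to require.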